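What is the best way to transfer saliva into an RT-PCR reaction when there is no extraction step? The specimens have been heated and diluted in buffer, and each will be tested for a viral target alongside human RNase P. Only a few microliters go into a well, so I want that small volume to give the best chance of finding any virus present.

Sample the supernatant after the buffered tube has stood undisturbed for at least five minutes. Keep your tip above the sediment, and don't flick or vortex between wells. Making the specimen uniform seems sensible, but the suspended solids probably inhibit the reaction, giving later Ct values and false negatives.

Evidence is limited and varies by laboratory, so test spiked negatives both ways with your reagents. Settling also won't save every specimen. RNase P can amplify well while the viral target disappears, so follow up doubtful negatives with RNA extraction.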